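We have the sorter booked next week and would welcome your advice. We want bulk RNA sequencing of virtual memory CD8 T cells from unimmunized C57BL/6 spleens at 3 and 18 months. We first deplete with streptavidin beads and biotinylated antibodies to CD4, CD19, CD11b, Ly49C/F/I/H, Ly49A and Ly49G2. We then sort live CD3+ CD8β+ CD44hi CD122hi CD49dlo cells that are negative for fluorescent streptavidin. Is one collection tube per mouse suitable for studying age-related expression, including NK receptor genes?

Go ahead with one tube per mouse and the gates you have described. That design causes trouble when the starting material still contains Ly49+ regulatory CD8 T cells. They share the virtual memory surface profile, change in abundance over life and turn up NK receptor genes such as Klrk1 as they age, so their transcripts can be credited to the wrong cells.

Your depletion cocktail targets the Ly49 receptors that mark them, and the streptavidin gate rejects labeled cells that slip past the magnet. You are already collecting the Ly49− population, so a further split would add nothing.

Process young and old mice together on each sorting day, collect similar cell numbers, and balance the ages across library batches. Run a standard differential expression analysis with the mouse as the unit of replication, and read NK receptor genes as you would any others.

Published accounts of these subsets are not fully consistent, so confirm your own product during the usual post-sort purity run, where it should remain streptavidin-negative. List the full cocktail in your methods.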